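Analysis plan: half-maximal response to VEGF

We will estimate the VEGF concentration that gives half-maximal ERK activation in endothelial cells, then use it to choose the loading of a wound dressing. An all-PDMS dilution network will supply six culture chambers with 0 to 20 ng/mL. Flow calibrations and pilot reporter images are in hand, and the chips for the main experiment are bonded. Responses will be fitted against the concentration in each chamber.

Coat the supply network with 0.5 wt% Lipidure-CM5206 (MPC polymer) in 1:9 (v/v) ethanol/chloroform before collecting data. Use a fume hood, spare the culture surfaces and dry to constant mass. VEGF lost to walls would inflate the fitted EC50 and hence the dressing load. Coating from pure ethanol can leave that loss essentially unchanged, whereas chloroform swells PDMS and probably anchors the polymer, giving protection that outlasts ethanol washing and heat sterilisation. Because support comes only from albumin, assay VEGF leaving each branch and fit against those measured concentrations.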